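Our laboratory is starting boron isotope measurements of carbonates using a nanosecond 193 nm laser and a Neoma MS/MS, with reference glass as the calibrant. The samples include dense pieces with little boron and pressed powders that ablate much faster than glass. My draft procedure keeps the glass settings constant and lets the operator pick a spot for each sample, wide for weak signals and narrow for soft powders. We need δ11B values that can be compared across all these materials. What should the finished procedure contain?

Adjusting the spot for each sample while leaving the glass alone is common practice, but on this instrument it can create differences between samples. Carbonate δ11B increases once the sample spot exceeds the glass spot, the reverse of the decrease expected from plasma loading and older spectrometers. Narrowing the spot on powders sacrifices precision for no gain, because equal diameters work best even when a pellet ablates about twice as fast as glass. Build the procedure around a single diameter.

1. Let the sample with the least boron decide that diameter. Precision better than 1‰ typically takes around 40 mV of 11B on 10^11 Ω amplifiers, which needs roughly 10 μg/g boron. Spots of 50–80 μm at 4.5 J/cm² and 12 Hz are a sound starting point.
2. Require the same fluence, repetition rate and ablation mode for everything, with diameters agreeing within 10 μm. This is the rule that matters most. Anyone who widens the sample spot must also widen the glass spot and verify accuracy again.
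3. Characterise the size effect during a session that can resolve less than 1‰. Leave the glass spot fixed and analyse a uniform carbonate in triplicate with narrower, equal and wider spots. Subtract the equal-spot mean from each result and graph the differences against (sample diameter/glass diameter)². The graph should be nearly level up to one and slope upwards beyond it.
4. Test accuracy separately with secondary standards spanning your textures and B/Ca ratios. Measured minus accepted values should be zero within combined uncertainty and unrelated to signal or B/Ca.
5. Remove skimmer cone deposits between sessions, since these also shift the results.

The upward trend has a narrow evidence base, and its cause is unconfirmed. Its steepness depends on material and mode, so use the graph only as a diagnostic. Check both direction and magnitude again after changing hardware or tuning.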